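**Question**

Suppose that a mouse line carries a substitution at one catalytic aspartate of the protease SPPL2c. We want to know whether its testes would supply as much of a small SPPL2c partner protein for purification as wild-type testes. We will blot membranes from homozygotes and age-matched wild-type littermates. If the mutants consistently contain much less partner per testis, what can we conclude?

**Model answer**

A single substitution can disable several functions that share a residue. That causes error when the whole outcome is attributed to just one of them. SPPL2c's aspartates support both cleavage and the protective binding of an uncleaved partner, so low partner levels in an aspartate mutant can falsely suggest that proteolysis maintains it.

Protection may well be lost in these mice. However, the question concerns how much protein the tissue supplies, and requires no attribution. A shortage caused by lost binding leaves just as little to purify as one caused by lost cleavage.

The littermate comparison is therefore sufficient, with no further mutants or binding assays. Conclude that the aspartate mutant line is the poorer source, and purify the partner from wild-type tissue.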